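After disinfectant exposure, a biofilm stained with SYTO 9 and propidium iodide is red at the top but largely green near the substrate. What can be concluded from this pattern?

The pattern shows that cells near the surface have damaged membranes, while most deeper cells have not stained with propidium iodide. The likeliest explanation is that the disinfectant was consumed or bound before it reached the base, although slow-growing cells there may also be more tolerant. The image alone cannot separate these possibilities, and green cells are not necessarily able to grow.

Two controls make the interpretation much firmer. An untreated biofilm shows whether the red layer was already present, perhaps from dead cells or extracellular DNA. A fully killed biofilm of similar thickness, treated with 70% isopropanol for an hour, should be red throughout. If its base stays green, suspect poor staining and increase the propidium iodide concentration or incubation time. Image both with the same settings as your sample, and inspect the channels separately because signal fades with depth.

Damaged cells that have lost their nucleic acids may also look green, because propidium iodide has nothing to bind while SYTO 9 still stains their rim. This may not hold for every species or disinfectant, so check at high resolution, ideally by structured illumination, and count hollow green rings as damaged.

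To investigate the protection, run an exposure time course. A red front that advances inward is consistent with limited penetration. If dispersed biofilm cells die readily at the same dose and cell load, the intact structure was probably protecting them.

Before claiming survival, neutralise the disinfectant, disperse the biofilm and count colonies. Until then, report that detectable membrane damage was concentrated in the upper biofilm.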